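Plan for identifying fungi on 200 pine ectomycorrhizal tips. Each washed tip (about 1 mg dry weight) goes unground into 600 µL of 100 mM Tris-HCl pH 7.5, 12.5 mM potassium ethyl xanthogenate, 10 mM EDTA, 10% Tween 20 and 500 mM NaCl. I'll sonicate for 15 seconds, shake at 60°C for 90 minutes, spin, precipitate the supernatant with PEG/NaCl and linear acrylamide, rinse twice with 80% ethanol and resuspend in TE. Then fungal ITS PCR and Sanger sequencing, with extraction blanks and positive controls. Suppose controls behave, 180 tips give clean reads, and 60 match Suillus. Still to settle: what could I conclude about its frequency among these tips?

The obvious reading is that Suillus is the main fungus on about a third of the tips, since it accounts for 60 of the 180 identified.

What could undo this is selective extraction. I am not grinding the tips, so fungi with tough or heavily melanised walls might release less DNA or carry over more PCR inhibitors. If those tips dropped out while Suillus amplified easily, Suillus would be overrepresented among the successes. The reverse would happen if Suillus tips were the difficult ones.

However, there is little room for that bias. Each tip is scored separately, so a low yield counts just as much as a high one provided it gives a readable sequence, and only 20 tips failed. If none of those is Suillus, its frequency is 60 of 200, or 30%. If all of them are, it is 80 of 200, or 40%. Even completely selective failure leaves it a substantial minority.

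For poor lysis to do more than that, many tips would have to give a clean sequence from an incidental fungus in place of their mycorrhizal partner. That is unlikely with washed tips. The partner's mantle makes up most of the fungal biomass and lies on the outside, directly exposed to the hot xanthogenate and detergent, and ITS is present in many copies per genome. Comparable amounts of DNA from two fungi would usually give a mixed trace. Clean blanks also argue against reagent contamination as the source of the matches.

The straightforward reading holds. I can report Suillus as the dominant fungus detected on 33% of identified tips, with 90% of tips identified, and a range of 30–40% for all 200 depending on the identity of the failures. The extraction can go ahead as planned.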